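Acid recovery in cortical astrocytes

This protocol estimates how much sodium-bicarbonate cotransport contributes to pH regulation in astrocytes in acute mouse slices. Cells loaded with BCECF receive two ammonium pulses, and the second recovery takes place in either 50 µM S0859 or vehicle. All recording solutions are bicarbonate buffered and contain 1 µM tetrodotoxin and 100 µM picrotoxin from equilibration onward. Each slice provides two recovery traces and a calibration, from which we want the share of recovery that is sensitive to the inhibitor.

S0859 misleads when a readout depends on working GABA-A receptors, since at this concentration it can shut down their responses as well as inhibiting transport. In this protocol, picrotoxin blocks those receptors during both recoveries. The drug has essentially no GABA-A current left to remove, so use the standard comparison with vehicle.

1. Equilibrate the slice until the fluorescence ratio is stable. Keep temperature, flow and gassing constant, because each can alter pH or its rate of recovery.
2. Apply and withdraw the first ammonium pulse, then record the return to baseline. This gives each cell its own reference rate.
3. Wash in S0859 or matched vehicle for a fixed time, and repeat the pulse with the treatment present. The vehicle slices show how much a second recovery changes through time and solvent alone.
4. Calibrate with nigericin in high-potassium standards, and convert the background-subtracted ratios to pH. The ratio is not linear in pH over its whole range, so raw slopes can mislead.
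5. Measure both recovery slopes at the same intracellular pH. This matters most for the estimate, because acid extrusion speeds up as cells become more acidic, and unequal acid loads can resemble a drug effect.
6. Calculate R = second slope/first slope for each cell. The fraction inhibited is 1 − R_drug/R_vehicle, which corrects for rundown.
7. Average within slices and then within animals before estimating uncertainty, because neighbouring cells are not independent samples.
8. Report the result as the S0859-sensitive share of acid recovery, the usual pharmacological estimate of cotransport. List the bath composition so that others can repeat the assay, and do not name an isoform, because the drug does not distinguish among them.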